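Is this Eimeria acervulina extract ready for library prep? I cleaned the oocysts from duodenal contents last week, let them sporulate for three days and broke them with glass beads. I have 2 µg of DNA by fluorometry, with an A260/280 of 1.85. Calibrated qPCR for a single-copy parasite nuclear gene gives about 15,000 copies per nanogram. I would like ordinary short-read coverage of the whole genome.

Most people would make the library now, and here that is right. Freshly harvested oocysts can give almost no parasite reads, probably because host and bacterial DNA survives cleaning. Such preparations benefit from about five weeks in dichromate at room temperature before extraction.

Your qPCR shows that this extract is already mostly parasite. A genome of roughly 50 Mb weighs about 0.055 pg, so 15,000 copies account for over 0.8 ng of each nanogram. Absorbance alone could not have told you that. With so little foreign DNA to lose, go ahead with your usual library preparation.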